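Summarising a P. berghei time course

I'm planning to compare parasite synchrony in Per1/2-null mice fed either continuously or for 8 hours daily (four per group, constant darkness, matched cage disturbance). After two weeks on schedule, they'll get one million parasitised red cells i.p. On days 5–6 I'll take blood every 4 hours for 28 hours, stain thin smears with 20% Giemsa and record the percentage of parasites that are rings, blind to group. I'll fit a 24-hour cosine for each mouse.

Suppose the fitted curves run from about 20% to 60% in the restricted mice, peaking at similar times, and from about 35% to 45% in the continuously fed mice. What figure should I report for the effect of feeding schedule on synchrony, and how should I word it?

Let's start with what the smear measures, which is rings as a share of circulating parasites. If we had no synchrony, that share would stay roughly flat, however fast the infection grew.

Could the denominator create our rhythm? P. berghei schizonts sequester, and feeding might alter their retention. But to move from 20% to 60% with ring numbers unchanged, we would need non-rings to fall from four per ring to about 0.67, a sixfold drop. Schizonts occupy too little of the cycle to do that plausibly. Proportions suit our question, since absolute densities would add growth and anaemia to the signal.

We should also remember that counting noise produces a positive fitted amplitude. With 100 parasites per smear, that would be roughly three percentage points, close to the continuous group's five but far below the restricted group's twenty. A fourfold ratio therefore has a shaky denominator.

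So we report the difference in mean cosine amplitude, 15 percentage points, with a confidence interval from the individual mice. We could write: "Time-restricted feeding increased parasite synchrony in Per1/2-null mice, measured as the 24-hour amplitude of circulating ring-stage percentage, from about 5 to 20 percentage points (peak-to-trough, 10 versus 40), with similar peak times among restricted mice."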